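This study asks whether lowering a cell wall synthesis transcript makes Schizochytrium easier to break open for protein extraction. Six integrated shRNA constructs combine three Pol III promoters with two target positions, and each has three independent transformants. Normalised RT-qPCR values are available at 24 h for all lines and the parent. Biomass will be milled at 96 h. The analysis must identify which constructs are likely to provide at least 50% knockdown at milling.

Selection will rest on discounted values, because shRNA knockdown in this species declines over a culture even when native promoter output appears constant. Applying the threshold directly to early readings would admit constructs likely to fall short at milling.

We will first verify that the parent carries no introduced RNA-dependent RNA polymerase (RdRP). The natural absence of this silencing amplifier may explain the decline, and the approximately 20% regained at 96 h by providing it will serve as our interim correction.

Early knockdown will be calculated from normalised abundance R as K(24) = 1 − R_shRNA(24)/R_parent(24). The primary projection will be K(24) − 0.20. We will also report K(24)/1.2, and use it alone for weak constructs. Under the primary projection, a construct needs about 70% early knockdown to qualify.

Sensitivity analysis will cover losses of 5–35 percentage points, which is a judgement and not a confidence interval. Any construct whose classification changes will be measured at 24, 60 and 96 h in all three transformants before selection. Projections will be labelled as estimates, since the correction has a narrow, indirect basis, and late measurements will supersede them.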